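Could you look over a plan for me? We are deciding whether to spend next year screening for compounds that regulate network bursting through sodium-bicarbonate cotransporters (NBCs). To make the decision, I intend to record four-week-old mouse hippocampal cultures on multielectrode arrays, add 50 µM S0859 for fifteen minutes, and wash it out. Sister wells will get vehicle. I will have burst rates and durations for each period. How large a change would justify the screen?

Replace the S0859 experiment before you base a year's work on it. At that concentration, the drug blocks postsynaptic GABA-A responses in mature hippocampal cultures within minutes. Bursting depends on those responses, so even a large change could have nothing to do with NBCs. Vehicle wells and washout would only tie the change to the drug.

Test the target genetically. Prepare cultures from embryos lacking the NBCe1 isoform, because these mice die young, and compare bursting with cultures from wild-type littermates. The knockout neurons still respond to a GABA-A agonist. A negative result would leave other NBC isoforms open.

If you want to try a lower dose, whether it spares GABA-A responses is not established. Record responses to focal 30 µM isoguvacine in 1 µM tetrodotoxin, before and during S0859, matching your cultures, dose and exposure. Count the drug result as evidence for NBCs only if those responses hold and an independent manipulation agrees.

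Hold the decision on the screen until you have the littermate comparison.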